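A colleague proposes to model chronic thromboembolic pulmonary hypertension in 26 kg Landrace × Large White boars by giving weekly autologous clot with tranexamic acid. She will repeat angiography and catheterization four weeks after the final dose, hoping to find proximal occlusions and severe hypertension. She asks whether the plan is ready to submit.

Such findings come from emboli that stay put, and pigs tend to dissolve clot. In these boars, long silk alone maintains proximal occlusion, with mean pulmonary pressure around 50 mmHg at her endpoint.

She should inject size 0, 15 cm strands individually, roughly 15–30 weekly for three weeks (left, right, left), sparing the right cranial lobe. Successive sessions end above 40, 45 and 50 mmHg, or sooner if output falls, mean systemic pressure sinks below 60 mmHg or occlusion is complete. I recommend submitting that version, allowing for about a quarter dying.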